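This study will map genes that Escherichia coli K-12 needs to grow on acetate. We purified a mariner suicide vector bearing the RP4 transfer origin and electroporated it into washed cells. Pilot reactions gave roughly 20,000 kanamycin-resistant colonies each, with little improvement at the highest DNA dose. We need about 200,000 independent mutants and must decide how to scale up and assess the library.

Colonies arise when a cell takes up the vector, gains an insertion and survives. In RP4 matings, excess donors can lower that count by repeatedly engaging and killing recipients, which vector-borne trbK limits through entry exclusion. Here the DNA enters by electroporation. With no donors present, that killing cannot occur, and trbK would add nothing.

We will therefore keep the vector, run twelve independent electroporations at the lowest DNA dose giving near-maximal yield, and plate after a short recovery. We will pool the colonies and measure diversity by sequencing insertion junctions.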